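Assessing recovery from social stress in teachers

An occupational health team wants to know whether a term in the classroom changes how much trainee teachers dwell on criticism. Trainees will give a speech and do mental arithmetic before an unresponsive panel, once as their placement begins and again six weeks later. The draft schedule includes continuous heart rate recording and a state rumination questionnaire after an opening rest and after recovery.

Add a rumination rating immediately before the stressor. On repetition, reliable increases over opening rest can nearly vanish, even while heart rate and distress rise. Perhaps a third of habitual ruminators may finish reliably lower, but scores can fall before the stressor begins, hiding a subsequent rise. For each visit, subtract each baseline from the recovery score, keeping high and low ruminators separate. Examine both differences before concluding that the response failed or reversed. The evidence is narrow, and the early fall is unconfirmed for second visits alone, so pilot both sessions in trainees.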